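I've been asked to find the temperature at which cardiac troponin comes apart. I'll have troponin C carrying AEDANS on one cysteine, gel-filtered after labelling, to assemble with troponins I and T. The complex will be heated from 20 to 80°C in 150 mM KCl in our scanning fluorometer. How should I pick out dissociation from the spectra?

Leftover dye is the obvious worry, but gel filtration should have removed it. What bothers me more is that my reporter rides on a piece that can leave. A departing subunit takes its own surface with it, and may shelter a probe better than the assembly did. If troponin C does that, I could wait for a red shift, dismiss a blue one as aggregation, and put dissociation too high.

AEDANS on myosin's essential light chain can peak near 491 nm bound and 486 nm free, so its blue step on heating probably means release. That is only grounds for suspicion in troponin, where I must measure the direction myself.

Before heating, I'll record labelled troponin C alone and in the complex, in identical buffer, exciting at 365 nm. Then I'll heat both at 1°C/min and follow I450/I535. If their starting spectra match, release alone can't explain a step. If they differ, my candidate for dissociation is a step towards the free spectrum that appears only with the complex.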